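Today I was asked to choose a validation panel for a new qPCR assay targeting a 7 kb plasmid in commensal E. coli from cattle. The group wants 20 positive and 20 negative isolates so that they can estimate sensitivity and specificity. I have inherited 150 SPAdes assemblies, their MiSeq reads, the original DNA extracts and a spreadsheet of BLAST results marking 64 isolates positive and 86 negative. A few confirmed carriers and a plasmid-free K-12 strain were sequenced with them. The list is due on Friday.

Specificity depends on my negatives being true negatives. If I include one hidden carrier and the assay correctly detects it, a perfect assay will appear only 95% specific.

What does the spreadsheet actually tell me? It says that 86 assemblies lack a match. SPAdes can lose a plasmid outright even when there are enough reads to build it. I could open the graphs, but they went through the same cleanup and may be just as empty. Choosing the deepest genomes would not protect me either. I have to examine the reads.

First, I will map each candidate's trimmed reads to the plasmid and its own assembly in one reference, so that shared sequences register as ambiguous.

Second, I will work out breadth as covered plasmid bases over plasmid length, and relative depth as median plasmid depth over median chromosomal depth. I have no validated cutoffs, so the confirmed carriers and K-12 must supply them. In the carriers, I will keep just one copy of the plasmid in the reference.

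Third, I will move anything with nearly full breadth at carrier-like depth into the positive column. A covered transposon alone will not count. Very shallow coverage might be contamination or a few carrying cells, and either could trigger a qPCR, so I will flag it.

Fourth, I will rerun the reads through plasmidSPAdes and repeat the search, starting with any new positives and trying other k-mer settings if needed. It misses plasmids at chromosome-like coverage, so a blank result clears nobody.

Fifth, I will test flagged isolates by PCR on the original extracts, using primers independent of the assay under validation.

My 20 negatives will come only from isolates with ample reads and no plasmid-specific coverage, labelled "not detected in the reads". That label cannot exclude loss during culture, extraction or library preparation, so I will supply the sequenced extracts and ask that any unexpected amplification be investigated before it counts against the assay.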